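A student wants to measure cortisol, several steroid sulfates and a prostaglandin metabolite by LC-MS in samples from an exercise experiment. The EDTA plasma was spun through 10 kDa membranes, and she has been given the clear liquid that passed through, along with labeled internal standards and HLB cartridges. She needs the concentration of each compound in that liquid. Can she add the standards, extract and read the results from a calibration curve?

Peak areas arise from whatever analyte reaches the extract. If a fraction b is protein-bound, and precipitation traps a share t of that, the amount left in solution is total × (1 − bt). In whole plasma b can be large, so a brief proteinase K digestion before precipitation helps, probably by releasing bound analytes.

These samples passed through a 10 kDa membrane, which retains albumin and the binding globulins. Thus b is effectively zero, and the expression reduces to the total. She should add standards, extract and calibrate as planned.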